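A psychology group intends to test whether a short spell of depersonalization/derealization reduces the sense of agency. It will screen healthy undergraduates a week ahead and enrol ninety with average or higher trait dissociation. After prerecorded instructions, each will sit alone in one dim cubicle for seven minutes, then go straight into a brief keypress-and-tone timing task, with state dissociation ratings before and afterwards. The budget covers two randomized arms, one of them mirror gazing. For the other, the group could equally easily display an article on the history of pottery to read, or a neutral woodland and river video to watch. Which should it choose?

The comparison depends on how much dissociation each group carries into the timing task, so I want to trace where that state could arise. These students are selected for average or higher proneness to it. They hear a recorded voice, then sit alone in dim light for seven minutes with little to do. Some could begin to feel detached without any mirror, and because the task follows immediately, that feeling would carry into the agency measure.

A woodland and river video looks attractive because it matches mirror gazing in being passive and visual. Yet steady watching of slow, repetitive scenery invites a fixed stare, absorption and drifting attention. For this sample in this room, that could act as a weaker version of the induction. If both arms became more dissociated, the difference in agency would shrink, and a real effect might look like none. With forty-five per arm there is little power to spare. The state ratings would reveal the problem, but only after the participants had been used, and there is no third arm to fall back on.

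Reading about pottery keeps the eyes moving and attention on ordinary, concrete content. People can drift off over text too, but following sentences seems less likely to bring on unreality than gazing at flowing water. Its drawback is a poorer match in mental effort, which could affect timing judgments. Seven minutes of easy reading should produce little fatigue, however, and the video has its own mismatch in being relaxing. Scrolling could give practice at producing effects by keypress, but an article that is simply displayed need not involve any.

Trait differences are handled by randomization, while the shared cubicle and recorded instructions keep setting and experimenter behaviour alike. The planned ratings already show whether the arms separate, so I see no need for an additional check.

I would accept the looser match in activity to lower the risk of inducing the very state the control should lack. The group should choose the pottery article.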